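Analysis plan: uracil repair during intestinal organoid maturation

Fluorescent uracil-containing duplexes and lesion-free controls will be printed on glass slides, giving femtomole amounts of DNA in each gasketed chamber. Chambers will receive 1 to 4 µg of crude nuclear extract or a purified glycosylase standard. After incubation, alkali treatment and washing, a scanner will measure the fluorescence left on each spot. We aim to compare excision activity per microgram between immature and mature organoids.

All chambers, including standards, will contain nonspecific competitor DNA from the first run. With so little DNA on the glass, binding proteins in the extract are likely to cover the spots. Active samples could then look weak, and weaker still at higher loads, while the standards behave normally.

We will titrate herring sperm DNA around 1 µg/ml using 4 µg of extract, and adopt the lowest concentration that maximizes cleavage while leaving the standards unaffected. The onset of inhibition in plates, roughly 0.5 µg per well, is only a loose guide for slides.

Because the covering mechanism is inferred, we will check access by adding excess purified enzyme to extract-treated chambers before alkali. Cleavage should equal that in chambers given the enzyme alone.

Standard fluorescence will be fitted to y = A·exp(−Bx) + C, and sample activity obtained as x = −ln[(y − C)/A]/B, omitting readings near the plateau. Organoids will be compared only where activity scales with protein. Falling activity per microgram will prompt another access check, and lesion-free spots must keep their label.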